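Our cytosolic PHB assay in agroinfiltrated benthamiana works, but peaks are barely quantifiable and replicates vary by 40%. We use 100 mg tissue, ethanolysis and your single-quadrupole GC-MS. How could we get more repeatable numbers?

I'd raise the signal first, because integration noise near the quantification limit could explain much of that 40%. If the runs are full scan, request selected ion monitoring, using m/z 117 and 88 for ethyl 3-hydroxybutyrate and confirming their ratio against a standard. Use splitless injection if the peak shape holds.

Next, put more polymer in each vial. Cytosolic PHB accumulates slowly, so if you harvest within the first week, try re-infiltrating the same areas on day 5 and harvesting on day 13. The best day is uncertain, so run this alongside your current schedule. If your 100 mg is fresh weight, move to 30 to 50 mg of freeze-dried, finely milled leaf. Wash it with warm ethanol or methanol to remove pigments and soluble background, dry it thoroughly, and keep the chloroform volume small. Add an internal standard such as benzoic acid before ethanolysis, and take PHB standards through the whole procedure. Use tight PTFE-lined caps and avoid drying down the extract, since the ester is volatile.

To locate the remaining scatter, inject one extract five times, process five aliquots of one pooled powder, and compare both with separate plants. Variable injections point to the inlet or integration, and variable aliquots to preparation. If only plants vary, pool two or three matched leaves from each of at least six plants, keep the harvest day and time of day fixed, and normalise to a reference construct on the same leaves.

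If peaks remain marginal, GC-MS/MS should help, or plastid targeting if your question allows it.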